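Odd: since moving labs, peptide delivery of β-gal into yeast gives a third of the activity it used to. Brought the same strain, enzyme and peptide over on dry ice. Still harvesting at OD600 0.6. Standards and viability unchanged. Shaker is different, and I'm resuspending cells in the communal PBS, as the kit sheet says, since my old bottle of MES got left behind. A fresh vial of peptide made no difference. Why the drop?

My bet is the PBS. Peptide delivery usually depends on charge, both to hold the peptide on the enzyme and to bind the complexes to the yeast surface. PBS has roughly 150 mM salt, which screens those interactions, and phosphate can associate with cationic peptides. You've also probably moved from about pH 6 to 7.4. The kit sheet may well have been written for mammalian cells.

Make fresh MES to your old recipe, or start with 10 to 20 mM at pH 6 without added salt. Split one culture, wash twice and treat in either MES or PBS, using the same batch of complexes and an enzyme-only control for each. Keep the final washes, lysis and assay identical. If MES restores the activity, you're done. If the buffer you form the complexes in also changed, switch that back too.

If it doesn't, I'd check these in order:

- The cells may be at a different stage despite the same reading. OD600 varies between spectrophotometers, so 0.6 could now be a denser culture. Count cells, or compare delivery after harvesting at 0.3 and 0.6.
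- The shaker may give different aeration or temperature, since the same rpm mixes differently with another orbit. Compare doubling time with your old records, check the temperature in a flask of water, and fill flasks to a fifth at most. Make sure cells stay suspended during delivery, too.
- The enzyme may have suffered in transit, though that's unlikely if your unchanged standards come from the stock you deliver. If they don't, assay that stock directly and replace it if it's low.

The fresh vial makes peptide damage unlikely, so I wouldn't order more. If you're still short after these checks, retitrate the peptide at half, the same and double your usual ratio in MES. It's also worth asking someone in the old lab to photograph your bottle's label, in case it contained an additive you've forgotten.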